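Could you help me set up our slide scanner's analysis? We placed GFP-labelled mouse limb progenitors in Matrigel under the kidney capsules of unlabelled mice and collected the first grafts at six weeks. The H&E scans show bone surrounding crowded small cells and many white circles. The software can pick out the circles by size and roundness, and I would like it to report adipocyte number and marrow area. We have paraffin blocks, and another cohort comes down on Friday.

Establish what the circles are before training the software. Dissolved fat and leftover Matrigel can both leave round blanks, so a shape detector could return a large adipocyte count from a graft with no fat.

1. Stain sections from your blocks for perilipin, which survives paraffin processing.
2. On Friday, freeze part of each graft for Oil Red O. Your blocks have already lost their lipid.
3. Include identically processed fat in both runs.
4. Have the software count only circles with perilipin rims, and confirm lipid in the frozen material. If controls stain but the circles take neither stain, label them non-adipocytic spaces. They are probably gel, although that is an inference by exclusion.

Nuclear density will also mislead the software, because inflammatory cells crowd together too. Compare those regions with femoral marrow, looking for mixed blood precursors, megakaryocytes and sinusoids containing red cells. Keep some fresh tissue for flow cytometry of lineage-negative, Sca-1-positive, c-Kit-positive progenitors. Annotate supported regions as "marrow-like," and check GFP before crediting any tissue to your cells.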